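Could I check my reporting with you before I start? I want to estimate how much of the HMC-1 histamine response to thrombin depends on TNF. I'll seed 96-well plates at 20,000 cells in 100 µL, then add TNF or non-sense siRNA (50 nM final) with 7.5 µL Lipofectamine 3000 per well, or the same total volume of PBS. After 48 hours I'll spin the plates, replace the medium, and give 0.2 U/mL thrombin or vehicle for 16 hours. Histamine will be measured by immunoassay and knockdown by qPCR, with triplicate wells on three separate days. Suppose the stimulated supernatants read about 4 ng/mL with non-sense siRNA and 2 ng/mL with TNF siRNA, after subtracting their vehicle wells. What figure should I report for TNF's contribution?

The tempting calculation is (4 − 2)/4, or 50%. It assumes that the two siRNA groups contain equally numerous, normally responsive cells that differ only in TNF.

The lipid dose undermines that assumption. A 96-well transfection normally takes about 0.15 to 0.3 µL of Lipofectamine 3000, whereas 7.5 µL is a six-well amount. That is roughly 25 to 50 times too much, and 48 hours of exposure will probably kill or badly injure most of the cells. Damaged cells leak stored histamine, which the medium change discards, leaving a depleted population that may respond abnormally to thrombin.

Both siRNA groups receive the lipid, so could the damage cancel? A modest, equal loss of otherwise healthy cells would. With severe injury, however, small differences in complex toxicity or TNF-dependent survival could plausibly leave twice as many responsive cells in one group, enough to explain the whole result. Vehicle subtraction removes background release but does not correct for cell number, and qPCR normalised to a housekeeping gene can show good knockdown in a few survivors. Even equal survival would only give an answer about injured cells. The PBS wells should expose the damage, but cannot correct for it.

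No figure for TNF's contribution should be reported from this protocol, and the likeliest outcome is extensive death in both transfected groups. First titrate the lipid over about 0.1 to 0.5 µL per well, seeking good knockdown with viable counts and a thrombin response close to those of the PBS wells. Check viability before and after stimulation, and express release as a fraction of total histamine, using supernatants and cell lysates. If the twofold difference persists with matched viability and histamine stores, ideally with a second TNF siRNA, report that TNF knockdown reduced thrombin-induced release by about 50%, alongside the knockdown achieved.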